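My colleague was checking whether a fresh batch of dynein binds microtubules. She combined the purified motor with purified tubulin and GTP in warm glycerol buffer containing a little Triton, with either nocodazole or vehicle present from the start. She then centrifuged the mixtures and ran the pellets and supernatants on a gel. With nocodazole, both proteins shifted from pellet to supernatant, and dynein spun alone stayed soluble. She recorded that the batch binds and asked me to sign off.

A hurried review might reject this result on the grounds that dynein is a poor reporter of microtubule loss after nocodazole, and that would be a mistake. The objection applies to cells that are treated and then extracted on the dish. Their residue keeps the nuclear envelope, which recruits dynein during treatment, so the band can strengthen even while microtubules disappear.

Her tubes held only purified proteins and buffer. There was no nucleus or other cellular structure for the motor to move to. Microtubules are the only plausible carrier into the pellet, and the sample with dynein alone already addresses aggregation. The parallel shift of tubulin and dynein means just what she says it means.

She can finish in the normal way. For each tube, she should correct for the proportions loaded and calculate pellet / (pellet + supernatant) from the dynein bands. Subtracting the nocodazole value from the vehicle value estimates the share that sediments with microtubules. No localisation experiment is needed, and I am happy to sign off on her conclusion.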